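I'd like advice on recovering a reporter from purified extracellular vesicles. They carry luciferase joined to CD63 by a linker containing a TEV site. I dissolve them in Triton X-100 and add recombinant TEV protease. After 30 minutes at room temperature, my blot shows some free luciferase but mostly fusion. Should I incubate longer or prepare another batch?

Keep this batch and extend the digestion. Remaking vesicles is warranted when a self-cleaving NS3 or DnaB linker has released too little cargo, because cleavage does not appear to advance inside isolated vesicles. Yours are dissolved, and an added protease can reach the linker, so ordinary enzyme kinetics apply. Sample at one, two, and four hours, and leave another aliquot overnight at 4 °C. Blot these beside a sample without protease, calculate free/(free + fusion), and choose the earliest time at which it levels off. Add more TEV if substantial fusion remains.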